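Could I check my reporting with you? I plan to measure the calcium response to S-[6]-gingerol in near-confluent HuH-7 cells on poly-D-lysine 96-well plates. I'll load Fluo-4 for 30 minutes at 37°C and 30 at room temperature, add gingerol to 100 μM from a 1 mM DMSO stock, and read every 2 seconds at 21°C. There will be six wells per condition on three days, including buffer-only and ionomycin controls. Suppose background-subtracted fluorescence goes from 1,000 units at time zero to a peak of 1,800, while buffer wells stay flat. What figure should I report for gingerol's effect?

A rise from 1,000 to 1,800 units gives a peak F/F₀ of 1.8, or a ΔF/F₀ of 0.8. Assigning that rise to gingerol requires that nothing else in the addition changes the signal.

Fluo-4 assays rely on intact cells that retain the dye and hold cytosolic calcium far below the outside concentration. Cells generally meet those conditions at the usual 0.1–0.5% DMSO. Here, however, reaching 100 μM from a 1 mM stock is only a tenfold dilution, so the wells will contain 10% DMSO, or about 1.4 M. That is at least twenty times the customary level and adds several times the osmolarity of the buffer.

Sudden exposure to this much DMSO draws water out of cells before the solvent equilibrates, perturbs their membranes and can raise cytosolic calcium. Changes in cell volume, dye retention and the dye's environment can also alter fluorescence directly. These effects occur over the same seconds to minutes as a drug response and could plausibly account for much or all of an 80% rise. The flat buffer wells exclude only an artefact of adding liquid, while ionomycin shows only that the loaded dye responds to calcium. Gingerol may well contribute, but neither control reveals its share.

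No figure can therefore be reported as gingerol's effect from this design. The observation is a peak ΔF/F₀ of 0.8 for 100 μM gingerol together with 10% DMSO, and it describes fluorescence rather than an 80% rise in calcium concentration. The experiment should use a 100 mM stock, giving 0.1% DMSO, or at least a 20 mM stock, giving 0.5%, prediluted in buffer and run alongside wells receiving identical DMSO. The figure to report is then the peak ΔF/F₀ with gingerol minus that with vehicle, summarised across the three days.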